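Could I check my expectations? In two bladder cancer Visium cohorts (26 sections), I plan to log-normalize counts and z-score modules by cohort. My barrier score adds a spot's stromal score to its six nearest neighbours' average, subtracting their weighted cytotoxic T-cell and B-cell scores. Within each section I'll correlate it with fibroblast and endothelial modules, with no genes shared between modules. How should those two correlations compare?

The comparison depends mostly on which cells supply your stromal score. Assuming it is a typical collagen and matrix module, most of its transcripts come from fibroblasts. A fibroblast-rich spot will therefore score highly on both modules even with no genes shared, and its neighbours will usually be similar. Vessels also run through stroma, but endothelial cells contribute fewer transcripts, are patchier, and occur in thin papillary cores with little matrix.

The immune subtraction could weaken this pattern, because lymphocytes in bladder tumours often gather in stroma. To erase the fibroblast association, though, it would have to offset both the spot's stromal score and its neighbours' average. That is unlikely with moderate weights, except in sections dominated by lymphoid aggregates. Perivascular lymphocytes would lower the endothelial correlation too.

I also considered whether choosing six neighbours dictates the result. Six is simply the first ring of the Visium grid, about 100 µm away, and stromal regions commonly span several spots. A wider ring would smooth the score and shift the coefficients, but the spot's own stromal term remains, so the ranking is unlikely to reverse.

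I would expect a clearly positive fibroblast correlation and a weaker, more variable, generally positive endothelial correlation in most sections of both cohorts. Compare the two as paired values within sections. The fibroblast lead largely follows from how the score is built, so it shows that the score tracks fibroblast-rich stroma, without independently showing that fibroblasts exclude lymphocytes.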